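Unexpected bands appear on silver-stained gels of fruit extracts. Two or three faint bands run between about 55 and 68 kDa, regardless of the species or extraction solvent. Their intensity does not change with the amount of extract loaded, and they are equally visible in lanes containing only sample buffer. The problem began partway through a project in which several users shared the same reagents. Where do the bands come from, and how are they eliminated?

The bands are almost certainly human keratins from skin and dust. Their presence in buffer-only lanes points to contaminated shared sample buffer or reducing agent.

Run old and freshly prepared sample buffer side by side, each with old and new reductant, and leave some lanes empty. Discard whichever stock brings the bands with it. If all loaded lanes still show them, replace the tubes, tips and water. If they extend across empty lanes, remake the running buffer and gel solutions, and clean the plates, combs and tank.

To prevent recurrence, wear clean gloves, keep tubes capped and give each user single-use aliquots. Existing extracts remain usable unless they were mixed with the contaminated reagent.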